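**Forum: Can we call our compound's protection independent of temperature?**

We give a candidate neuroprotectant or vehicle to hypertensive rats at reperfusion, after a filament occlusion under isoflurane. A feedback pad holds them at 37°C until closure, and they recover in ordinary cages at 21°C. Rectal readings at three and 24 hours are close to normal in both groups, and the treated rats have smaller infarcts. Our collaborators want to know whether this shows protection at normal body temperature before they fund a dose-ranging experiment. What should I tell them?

**Best answer**

Tell them that it does not show that yet. Both groups probably cooled before your first reading. Isoflurane clears quickly, but thermoregulation can stay impaired, so expect even vehicle rats to reach roughly 34.5°C about 45 minutes after waking. Do not count on stroke fever to compensate, since these rats can stay around 37–38°C even when warmed.

Matching groups do not settle the matter, because cooling protects the brain and might enhance your compound's effect. That synergy is unproven, and the dip is inferred from rats without stroke, so check your own preparation.

Implant loggers that sample every five minutes in sham and stroke rats, and record the air temperature beside the cages. Place each cage half over a 37°C mat for about six hours. Compare each rat's minimum, time to minimum and time below 36°C, looking at absolute values as well as group differences. Log through 24 hours, extending the warming if needed. Move on to dose ranging if the benefit survives under measured normothermia.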